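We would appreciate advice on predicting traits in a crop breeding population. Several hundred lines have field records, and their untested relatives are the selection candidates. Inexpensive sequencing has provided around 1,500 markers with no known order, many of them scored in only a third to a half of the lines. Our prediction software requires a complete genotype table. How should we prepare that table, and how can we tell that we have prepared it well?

Judge the table by how well it predicts traits. The tempting test is to hide known calls and score their recovery, but median R² can be near zero for an imputer that improves prediction. Its advantage over marker means tends to be greatest with heavy missingness, when recovery is poorest. Means blur relationships, whereas faint imputed signals may accumulate across markers.

Retain markers up to about 70% missing, and pool all lines without phenotypes. Initialize gaps with means. Taking the most complete marker first, regress each marker's observed calls on the others with a 100-tree random forest, and update its gaps with continuous values. Repeat for at most ten passes. If sum((new − old)²)/sum(new²) rises, stop and use the preceding pass.

Now run your prediction model on this table and on a mean-filled one, using the same repeated cross-validation folds. For each trait, choose the table whose predictions correlate better with held-out records, checking within subpopulations too. Gains can be small or absent, so this comparison has the final say.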